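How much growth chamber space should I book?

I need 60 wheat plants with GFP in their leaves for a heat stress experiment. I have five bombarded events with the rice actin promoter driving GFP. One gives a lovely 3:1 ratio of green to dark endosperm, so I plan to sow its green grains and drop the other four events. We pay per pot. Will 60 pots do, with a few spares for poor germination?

Before booking, germinate about 40 grains per event, including dark ones, and score each seedling against its own endosperm. In bombarded wheat, green endosperm can accompany a dark seedling despite a constitutive promoter and a 3:1 ratio. Losses average roughly a tenth, though your material may differ, and occasional events give no green seedlings at all. Spares cannot fix that, so keep all five for now. For each event, divide 60 by the fraction of green endosperms giving green seedlings, allow for germination, and pot only plants whose leaves fluoresce.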